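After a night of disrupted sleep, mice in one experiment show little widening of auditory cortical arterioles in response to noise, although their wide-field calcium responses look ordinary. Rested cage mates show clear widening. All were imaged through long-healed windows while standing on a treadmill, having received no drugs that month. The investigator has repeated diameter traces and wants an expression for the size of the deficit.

Dismissing this as a sedation artefact would discard a plausible finding. Chlorprothixene can flatten dilation while sparing wide-field calcium, which is why about 1% isoflurane alone is preferred when anaesthesia is unavoidable. These mice received neither, so calculate normally.

Each trace is baseline plus evoked widening plus noise. Averaging trials suppresses the noise, subtracting baseline isolates the widening, and scaling gives 100 × (peak − baseline) / baseline. The deficit is the rested mean minus the disrupted mean. Reports on drug effects vary, so always verify control responses against silent trials.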